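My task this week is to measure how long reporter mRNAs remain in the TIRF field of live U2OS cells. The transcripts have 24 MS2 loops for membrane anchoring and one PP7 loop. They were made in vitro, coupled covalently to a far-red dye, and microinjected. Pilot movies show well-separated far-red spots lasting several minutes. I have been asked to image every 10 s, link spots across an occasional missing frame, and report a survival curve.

The dye is covalently attached to the RNA, so my signal does not depend on anything occupying the PP7 loop. Had I been watching coat protein on that loop, I would expect exchange within seconds and need sub-second frames to avoid merging successive visitors. This label cannot exchange, and the spots are sparse and last minutes.

I will keep the 10 s interval, bridge single missing frames at the same position, and plot survival, censoring tracks that outlast the movie. The usual bleaching control will let me correct for dye loss.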